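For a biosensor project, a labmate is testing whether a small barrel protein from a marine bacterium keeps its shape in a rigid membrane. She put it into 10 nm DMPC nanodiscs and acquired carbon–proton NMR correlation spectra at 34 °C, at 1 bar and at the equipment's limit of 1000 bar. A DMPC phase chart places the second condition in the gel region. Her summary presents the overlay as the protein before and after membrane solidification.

The overlay cannot yet support that description, because the chart leaves out the protein. A 10 nm disc has room for only about four shells of lipid around a small barrel, and the barrel interferes with their packing. Gelation can consequently require an extra 600–650 bar, as though the melting temperature had dropped by 10 °C. She should redo the work as follows.

1. Include the protein in the prediction. Use P ≈ s(T − Tm) + ΔP, with s = 60 bar/°C, Tm = 25 °C and ΔP = 600–650 bar. At 34 °C the midpoint is nearly 1200 bar, so her compressed sample may still have been mostly fluid.

2. Move to 25 °C. The loaded discs should begin fluid there and cross over near 600 bar, leaving room to observe both states.

3. Determine the offset directly. Acquire proton spectra of loaded and empty discs roughly every 100 bar, letting each pressure settle for 15 minutes, and compare the sigmoidal inflections in acyl-chain intensity. Persistently strong signals with no inflection call for cooling, while initially weak ones call for warming.

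4. Verify the transition. It should shift to higher pressure in a warmer sample and disappear in discs of a low-melting unsaturated analog. Gradual fading alone is insufficient evidence.

5. Take the phase labels from the loaded discs. Above their transition, report a gelled periphery with a probably fluid-like layer beside the barrel. NMR averages over the lipids, so the picture of two disordered inner shells relies on simulations of scaffold-free bilayers.

6. Revisit the protein spectra. Lipid-facing methyls may broaden, and buried ones may lose population to a second, slowly exchanging peak.

The starting numbers rest on one protein, lipid and disc size, and should not be extended outside 25–35 °C. Her barrel could shift the transition by a different amount or in the opposite direction, which step 3 will reveal.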